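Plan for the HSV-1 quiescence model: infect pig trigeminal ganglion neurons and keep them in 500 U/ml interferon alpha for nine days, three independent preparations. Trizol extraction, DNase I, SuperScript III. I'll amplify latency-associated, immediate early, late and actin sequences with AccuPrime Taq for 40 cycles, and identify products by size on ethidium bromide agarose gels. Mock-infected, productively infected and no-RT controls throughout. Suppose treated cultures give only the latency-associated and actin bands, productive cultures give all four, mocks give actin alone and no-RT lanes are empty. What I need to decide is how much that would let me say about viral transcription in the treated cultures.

Endpoint RT-PCR reports whether a transcript is present above a detection limit. At 40 cycles it is very sensitive, and abundant targets reach a plateau, so brightness says little about quantity. That sensitivity makes a missing band informative, provided the cDNA and primers work. Here actin shows that the treated cultures yielded amplifiable cDNA, and the productive cultures show that all three viral primer pairs work.

With so many cycles and identification by size alone, could the latency-associated band be an unrelated product? A misprimed pig sequence should also appear in the mocks, which go through the same cycles, yet they give only actin. Residual viral DNA or contaminated PCR reagents should show in the no-RT lanes, which are empty. An interferon-induced host transcript would have to misprime at just the expected size, matching the band in productive cultures that had no added interferon, which is far-fetched. Spurious amplification also adds bands, so it would not explain the missing immediate early and late products. Size is adequate identification with these controls.

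If the pattern holds in all three preparations, I can say that after nine days in interferon alpha the cultures contain latency-associated transcript, while the immediate early and late transcripts tested are undetectable by an assay that finds them in productive infection. The latency-associated band shows that the cultures were infected and express viral RNA. It also appears during productive infection, so its presence without the two lytic transcripts is what distinguishes the treated state.

Wording for the result: interferon-treated cultures show a restricted, latency-like pattern of HSV-1 transcription, with latency-associated RNA present and no detectable expression of the immediate early and late genes examined. That is the transcriptional profile expected of quiescent infection.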